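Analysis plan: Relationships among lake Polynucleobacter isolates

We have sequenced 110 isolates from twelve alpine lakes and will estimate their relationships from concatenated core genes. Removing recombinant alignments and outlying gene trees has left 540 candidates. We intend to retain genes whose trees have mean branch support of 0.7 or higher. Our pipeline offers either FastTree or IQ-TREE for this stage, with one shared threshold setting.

Gene trees will be estimated with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. The threshold will apply to mean internal SH-aLRT support, including zeros, divided by 100.

We will not use FastTree at this threshold, because its much higher supports could leave the candidates virtually unfiltered. Should computing limits require it, we will select a separate cutoff that best recovers IQ-TREE's decisions for about 50 representative genes. As that procedure is untested, we will validate it on held-out genes. We will report the program and percentage retained.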